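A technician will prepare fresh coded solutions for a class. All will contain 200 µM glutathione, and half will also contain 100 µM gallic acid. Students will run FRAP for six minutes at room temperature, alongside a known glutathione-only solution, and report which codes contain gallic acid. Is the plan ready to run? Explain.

Model answer: Some tubes contain two reductants, which may interact during detection and give a signal different from the sum of their separate responses. That misleads whenever the size of the signal is converted into an amount.

Such an effect is expected here. In FRAP, a weakly responding thiol at twofold excess roughly doubles the signal from gallic acid, probably by reacting with its oxidation products. A concentration measurement would need mercury(II) masking, and an additive total would need CUPRAC.

These students, however, report only presence or absence. A tube without gallic acid has no phenol signal to inflate and will match the faint reference. A tube with it will be clearly blue, and the bias only makes it bluer. No tube can change category, so the plan is ready. Run ordinary FRAP and score tubes well above the reference as positive.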